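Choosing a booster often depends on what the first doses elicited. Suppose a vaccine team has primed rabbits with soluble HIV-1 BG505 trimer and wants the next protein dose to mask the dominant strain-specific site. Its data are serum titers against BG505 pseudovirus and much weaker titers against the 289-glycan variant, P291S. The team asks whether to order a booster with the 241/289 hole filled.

That booster could mask the wrong site, since P291S also blocks C3/V4 responses. Before ordering, measure 100 × mutant ID50 / parent ID50 for individual 241, 289 and 465 knock-ins and C3/V4 mutants, treating under 50% as loss. Favor filling the hole when 241 causes loss, C3/V4 changes mostly do not, and footprinting excludes fusion-peptide antibodies. Losses at 357–360 or 396 redirect attention to C3. There, 339/392 glycan dependence without 241 loss points to guinea pig-type C3/V4, whereas T465N loss with both other knock-ins tolerated points to C3/465. T465N's discriminating power is unproven.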